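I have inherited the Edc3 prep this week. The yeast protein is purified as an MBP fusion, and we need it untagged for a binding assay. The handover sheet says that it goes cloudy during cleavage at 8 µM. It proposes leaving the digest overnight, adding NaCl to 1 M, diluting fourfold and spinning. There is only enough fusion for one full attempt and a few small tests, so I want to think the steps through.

That spin would probably pellet my protein. Edc3 condensates resist salt and glycerol and form below 1 µM, while fourfold dilution leaves me at 2 µM. They do dissolve in arginine, and fresh ones need less than day-old ones, so the overnight wait goes too. I will cleave small aliquots and, within an hour of clouding, add pH-adjusted arginine from 0 to 750 mM at equal protein concentration. Since clearing does not guarantee yield, I will compare supernatant and unspun bands, then keep the lowest concentration giving nearly full recovery in every later buffer.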